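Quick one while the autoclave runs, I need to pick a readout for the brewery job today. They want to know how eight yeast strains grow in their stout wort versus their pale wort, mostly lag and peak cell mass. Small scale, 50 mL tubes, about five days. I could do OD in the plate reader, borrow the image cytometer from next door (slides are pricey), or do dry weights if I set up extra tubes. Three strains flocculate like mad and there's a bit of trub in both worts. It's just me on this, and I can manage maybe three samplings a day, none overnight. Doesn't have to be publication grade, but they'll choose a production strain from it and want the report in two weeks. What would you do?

I'd use plate reader OD for the curves, plus one dry weight at the end from the same tubes. Skip the cytometer, since clumps spoil its counts too.

Run triplicates, making 48 tubes with about 35 mL each and loose caps. Settle or spin the trub out of both worts first, aerate them equally, and use the brewery's temperature and pitch rate (typically 0.75 million cells per mL per degree Plato for ales).

Resuspend thoroughly, take 100 µL and dilute tenfold in 50 mM EDTA at pH 8 to break up flocs, going further once readings exceed the linear range. Blank against each wort diluted the same way. Try this today on your worst flocculator in stout. If clumps or color persist, spin and wash in EDTA.

Lag could easily end overnight, so pitch first thing and sample at 0, 4 and 8 hours, three times on day two, then daily. If you miss takeoff, repeat the first day with an evening pitch to fill the gap.

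On day five, wash and dry the pellet from 20 mL to constant weight, subtracting an uninoculated wort control. This checks the OD ranking, since OD per gram varies by strain. Measure final gravity on the supernatant too, because attenuation may decide their choice. That leaves week two for confirming the finalists and writing.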